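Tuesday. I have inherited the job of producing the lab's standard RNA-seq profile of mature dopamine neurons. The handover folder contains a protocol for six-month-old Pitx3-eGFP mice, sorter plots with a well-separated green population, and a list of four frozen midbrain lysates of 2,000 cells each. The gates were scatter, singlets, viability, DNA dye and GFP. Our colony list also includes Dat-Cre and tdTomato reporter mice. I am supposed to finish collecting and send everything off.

What do these gates actually establish? Only that the cells are healthy and express the Pitx3 reporter. That includes the medial Dat-low neurons, roughly half of which aren't dopaminergic. I could be tempted to ignore a tenth of the labelled population, but after dissociation they may fill over half the tube, perhaps because long-projecting neurons die more readily. I would be attributing their glutamate and GABA transcripts to dopamine cells.

I can't clean up the lysates, so I'll relabel them "Pitx3-expressing neurons".

For the real profile, I'll breed in Dat-Cre and tdTomato and require red plus green. My methods must say that this sacrifices Th-positive, Dat-low cells. I'll stain an aliquot for Th and Slc6a3 and score individual cells, because bulk Th enrichment would pass a mixed pool too.

I also need sections from six-month-old mice, covering the whole midbrain and midline, scored for reporters, TH and Slc6a3. For each group I'll divide sorted odds by tissue odds: [s/(1−s)]/[t/(1−t)]. The expected skew is too uncertain to borrow as a correction, so all abundances will come from my sections.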